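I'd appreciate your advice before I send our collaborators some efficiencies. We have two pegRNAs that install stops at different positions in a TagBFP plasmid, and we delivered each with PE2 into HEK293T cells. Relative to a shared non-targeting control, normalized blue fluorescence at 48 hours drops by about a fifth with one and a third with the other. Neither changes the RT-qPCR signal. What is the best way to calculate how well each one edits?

You need one more experiment, because both drops may include protein loss unrelated to editing. PE2 contains a nickase, and targeting that alone can dim a reporter while leaving RT-qPCR flat. You cannot assume that the effect is equal at your two positions, so even the ranking is provisional. There is no standard factor to subtract.

On day one, transfect five matched conditions in replicate. Keep your existing three, and add each pegRNA separately with a Cas9 H840A construct that has no reverse transcriptase domain.

On day three, read fluorescence and extract DNA from the same cultures. Deep-sequence both target regions. Each efficiency is the number of reads containing just the intended edit over the total aligned, and indels go in their own column.

To interpret the fluorescence, compare each nickase condition with the non-targeting control, which reveals that site's background. Then calculate one minus the ratio of PE2 signal to its matching nickase signal. This is only a rough, unvalidated estimate of the loss due to editing. Send your collaborators the sequenced efficiencies, with the fluorescence labeled as protein reduction.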